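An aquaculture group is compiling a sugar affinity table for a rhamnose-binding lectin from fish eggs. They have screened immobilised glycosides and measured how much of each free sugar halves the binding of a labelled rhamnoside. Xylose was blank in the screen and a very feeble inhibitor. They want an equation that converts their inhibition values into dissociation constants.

The usual conversion assumes that relative IC50 equals relative Kd, which fails if a sugar binds somewhere the reporter does not.

Call the reporter's site A. For simple competition without depletion, the half-inhibitory concentration is

IC50 = Kd(A) × (1 + [reporter]/Kd(reporter)).

Dividing by the rhamnose value cancels the bracket, leaving a ratio of dissociation constants at A alone. Now add an independent site B. Kd(B) appears nowhere in the equation. If B also buries the anomeric hydroxyl, immobilised glycosides cannot enter it. Xylose could thus rival rhamnose in affinity without changing either result. The prevalence of such sites is unknown, so the table needs a signal to which any site can contribute.

1. Binding heat supplies that signal, so run isothermal titration calorimetry on free xylose, rhamnose and several possible controls. Begin with roughly 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in identical buffer.
2. Observed heat includes dilution, so subtract sugar-into-buffer runs. Defining a curve requires approaching saturation, so finish severalfold above Kd.
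3. When c = n[protein]/Kd falls below about 1, stoichiometry n and enthalpy trade off. Fix n at several reasonable values and confirm that Kd holds steady.
4. Heat scales with enthalpy, which can be near zero, so repeat featureless runs at another temperature.
5. Calculate Q = (IC50 of xylose/IC50 of rhamnose)/(Kd of xylose/Kd of rhamnose). Shared sites predict Q within a few fold of 1. A much larger value suggests B exists.
6. Filling A should leave B available, so verify with saturating rhamnose in cell and syringe, or solve the complex's structure.
7. Mass action gives occupancy as [sugar]/(Kd + [sugar]). Use it to judge any control at its highest dose.

Tabulate directly measured Kd values, and label the rest as inhibition of rhamnoside binding.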